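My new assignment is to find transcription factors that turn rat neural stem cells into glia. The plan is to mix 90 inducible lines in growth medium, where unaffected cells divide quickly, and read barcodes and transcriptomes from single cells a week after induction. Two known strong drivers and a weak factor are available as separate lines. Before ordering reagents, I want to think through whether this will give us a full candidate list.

A week could cost me good candidates. Mouse embryonic stem cell pools in serum and LIF lose some potent factors within days, although many show their effects by day 1. If differentiation is what holds those cells back, my emerging glia could be outgrown too.

I'll culture the three separate lines in our medium, induced and uninduced, and check live counts plus stem cell and glial markers at 24 and 72 hours. Early marker changes, followed by the strong lines trailing, will move my main harvest to day 1, with a later sample for slow factors. Failing that, I'll keep the week.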